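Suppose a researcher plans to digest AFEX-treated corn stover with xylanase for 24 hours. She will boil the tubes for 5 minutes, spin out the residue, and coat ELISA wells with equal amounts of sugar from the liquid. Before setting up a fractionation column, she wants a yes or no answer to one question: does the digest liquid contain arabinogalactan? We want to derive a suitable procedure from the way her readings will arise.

Start at the well. Its absorbance above background reflects bound antibody, which depends on how much recognizable arabinogalactan was coated. If the clarified liquid contains that glycan at concentration A and total sugar at concentration S, loading a sugar mass m delivers m × A/S of it.

A handling step can therefore weaken the signal by lowering A or by raising S. For a yes or no question, the danger is a reduction large enough to make a positive liquid look like a blank. If every tube received that step, the plate would give no warning.

Heating does cause a substantial reduction in one setting. Enzyme-free slurries of un-pretreated corn stover or switchgrass lose soluble arabinogalactan and rhamnogalacturonan-I signal after 5 minutes at 95 °C, perhaps because the glycans are bound to proteins that precipitate, lowering A. Such samples should stay unheated, and digests of raw material call for a comparison of heated and chilled portions.

Her stover, however, has been through ammonia fiber expansion. Liquid from that material retains most of its arabinogalactan signal even when the digest is boiled, which is what detection requires. Boiling also stops the xylanase, whereas chilling would carry intact enzyme onto the plate. The procedure follows directly.

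1. Incubate the AFEX stover with xylanase. Include stover without enzyme, and enzyme without stover to reveal any signal from the preparation itself.
2. Boil all tubes for 5 minutes.
3. Cool them, centrifuge, and collect the liquids.
4. Measure total sugar and coat the stover liquids at equal sugar per well. Coat the enzyme-only liquid at the same dilution as the digest, and include buffer blanks.
5. Probe with an arabinogalactan antibody, and count a signal clearly above the buffer and enzyme-only wells as a positive.

She should boil the digests as planned.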